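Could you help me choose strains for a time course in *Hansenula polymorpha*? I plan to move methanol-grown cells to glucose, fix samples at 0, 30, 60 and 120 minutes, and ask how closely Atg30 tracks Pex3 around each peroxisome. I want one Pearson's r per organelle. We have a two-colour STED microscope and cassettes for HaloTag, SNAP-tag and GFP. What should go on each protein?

Most people would try STED in both channels. However, even with HaloTag, which outlines Pex3 clearly, Atg30 looks faint and sparse in STED. You can see its general location, but noise pulls r towards zero, so changing abundance could mimic changing colocalisation.

Image Pex3-Halo by STED with silicon rhodamine, and record Atg30-GFP simultaneously in confocal mode. Correlate the smoothed profiles around each ring, accepting confocal resolution. Where GFP is barely detectable, a near-zero r does not show independence. Build that strain, and report Atg30 intensity beside r at every time point.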